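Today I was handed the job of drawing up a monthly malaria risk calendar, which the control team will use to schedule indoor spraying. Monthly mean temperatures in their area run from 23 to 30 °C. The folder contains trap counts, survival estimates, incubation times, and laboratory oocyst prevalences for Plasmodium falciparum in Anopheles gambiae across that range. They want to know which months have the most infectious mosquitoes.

I need mosquitoes with sporozoites in their glands, yet my infection data stop at the midgut. Can I treat those as equivalent? For the mild months I can, since nearly every oocyst carrier goes on to have gland sporozoites. Beyond 28 °C that step breaks down, and at a sustained 30 °C I should expect about six in seven carriers never to complete it. The few successful infections mature quickly, so oocysts and speed alone could give me a false peak in the hottest month.

I will therefore give conversion its own temperature-dependent value. For each month, I will multiply oocyst prevalence by conversion and by the fraction of successful infections mature at each day after feeding. Survival and abundance come in afterwards. I will carry the uncertainty in prevalence and conversion through to the calendar, allowing a wide range at 29 °C, where the decline is steep.

My borrowed values come from sparse constant-temperature evidence, and monthly means hide daily swings. If the spraying date depends on them, I will request paired midgut and gland data under local hot-season conditions.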